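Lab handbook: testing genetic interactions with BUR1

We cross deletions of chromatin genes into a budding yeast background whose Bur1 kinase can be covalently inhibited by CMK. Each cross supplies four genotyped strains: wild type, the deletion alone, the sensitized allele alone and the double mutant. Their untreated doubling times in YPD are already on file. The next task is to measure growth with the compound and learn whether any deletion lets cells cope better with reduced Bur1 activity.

1. **Make the comparison on agar.** Following one dose in liquid, Bur1 activity can begin to return in about one cell cycle. An ordinary sensitized strain may then grow as well as a true suppressor. Plates can hold growth back for days, probably because a few cells share a large supply of drug.
2. **Pour paired plates.** Mix 10 mM CMK into cooled YPD agar at 1:1,000 for a final 10 µM. Give controls 0.1% DMSO to account for the solvent.
3. **Spot all four strains together.** Equalize their densities and make threefold dilutions that reach isolated colonies, since crowded spots conceal differences in colony size.
4. **Grow at 30°C and photograph daily.** Controls usually need two to three days, and the photographs help you follow slower deletions.
5. **Read the reference strains first.** Wild type should ignore CMK, while the sensitized single mutant should grow little or not at all. Titrate the drug in agar if this contrast is weak, because suppression cannot be scored without it.
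6. **Judge each genotype against its own DMSO spots.** Record colony size and the last dilution with growth, since either mutation may impair growth without drug. A double mutant that tolerates CMK better than the sensitized single mutant is a candidate suppressor.
7. **Confirm that the drug still reaches Bur1.** Blot Rpb1 linker phosphorylation before and 15 minutes after giving log-phase cells 20 µM CMK. This readout is more specific than serine 2 and helps distinguish suppression from drug resistance.
8. **Validate longer liquid treatments.** Try redosing every 20–30 minutes, handle the parent identically, and blot through at least 90 minutes. Evidence for redosing is qualitative, and other groups have had mixed results with these assays, so compare plates and liquid once in each new background.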